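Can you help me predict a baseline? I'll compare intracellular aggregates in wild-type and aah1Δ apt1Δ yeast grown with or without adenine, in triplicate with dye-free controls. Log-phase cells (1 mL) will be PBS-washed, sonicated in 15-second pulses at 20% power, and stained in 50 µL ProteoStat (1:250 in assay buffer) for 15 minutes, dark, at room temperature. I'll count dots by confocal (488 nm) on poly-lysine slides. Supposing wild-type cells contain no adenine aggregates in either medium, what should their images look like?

Wild-type cells should look similar in both media, with faint, diffuse fluorescence and no bright dots in most cells. ProteoStat emits weakly until binding to an aggregate restricts its rotation. An occasional cell may show a dot from ordinary protein aggregates, while dye-free controls should show only autofluorescence.

Material stuck to the wall is unlikely to raise that baseline much. Washing and sonication remove loose debris and break up clumps, and confocal sections roughly 1 µm thick can distinguish the rim from the interior of a 4 to 5 µm cell. With identical imaging settings, expect low intracellular counts that do not rise with adenine.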